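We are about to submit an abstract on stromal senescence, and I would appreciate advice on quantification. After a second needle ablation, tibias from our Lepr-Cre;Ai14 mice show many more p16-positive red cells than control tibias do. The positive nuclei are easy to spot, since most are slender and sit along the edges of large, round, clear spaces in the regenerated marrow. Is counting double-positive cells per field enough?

Those round spaces are probably lipid droplets, and the slender nuclei may belong to the adipocytes containing them. Fat derived from Lepr-expressing stroma stays red, so your count would lump the two together.

Add perilipin and LepR antibodies, and assign each nucleus using optical sections. In every mouse, count total and p16-positive red cells per area, separately for adipocytes and perilipin-negative LepR-positive stroma. Your claim requires the stromal positive-to-total ratio to exceed that of controls. Until then, have the abstract report increased p16 in the Lepr lineage, most likely in adipocytes.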